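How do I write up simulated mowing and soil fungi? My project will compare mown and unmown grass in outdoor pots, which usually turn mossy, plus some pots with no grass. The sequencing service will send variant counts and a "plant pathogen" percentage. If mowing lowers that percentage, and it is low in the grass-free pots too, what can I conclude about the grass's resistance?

**Best answer:** Nothing yet. Such a drop can come mostly from one fungus whose host might be the moss. Grass-free pots cannot identify its host, because shade, moisture and moss may differ there too.

Find the dominant responding taxon, rerun the model without it, and report both effect sizes, since lost significance alone proves little. Check the leading taxa's names and known hosts. If the drop persists among plausible grass pathogens, resistance is worth testing. If it fades, call it mostly that taxon's response, and if its host is unclear, try examining grass and moss separately for infection.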